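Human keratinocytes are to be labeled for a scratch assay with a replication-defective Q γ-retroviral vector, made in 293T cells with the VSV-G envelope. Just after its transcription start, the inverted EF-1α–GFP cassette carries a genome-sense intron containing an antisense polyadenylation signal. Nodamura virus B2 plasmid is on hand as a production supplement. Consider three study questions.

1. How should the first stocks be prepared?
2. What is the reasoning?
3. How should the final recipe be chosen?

1. Make the vector alone, with B2 plasmid at half the transfer plasmid's mass, and with that much empty CMV plasmid, in three matched preparations.

2. B2 and the intron each help inverted cassettes, but adding B2 to the intron-bearing EF-1α cassette lowers titer in ecotropic Q from 293T cells. Whether VSV-G stocks behave likewise is unsettled. If they do, supplementing automatically would waste yield.

3. Using wells under 25% green, compare positive fraction × cells seeded ÷ mL added. Keep B2 only if it beats the vector alone.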